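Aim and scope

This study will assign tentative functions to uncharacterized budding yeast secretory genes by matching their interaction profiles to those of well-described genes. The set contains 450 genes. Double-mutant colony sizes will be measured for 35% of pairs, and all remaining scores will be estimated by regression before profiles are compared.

With 65% of pairs unmeasured, this screen passes the halfway mark at which a reference panel can outperform scattered measurements in masked yeast secretory data. Scattering remains the default at roughly 40% missing or less. We will therefore provisionally cross 87 random genes against all 450.

Since laboratories reach different answers, we will first mask a related dense map using a 19% panel and, separately, equally many scattered gaps. Across 30 draws, we will correlate imputed with withheld scores. We will adopt the consistently better design, breaking ties on cost.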